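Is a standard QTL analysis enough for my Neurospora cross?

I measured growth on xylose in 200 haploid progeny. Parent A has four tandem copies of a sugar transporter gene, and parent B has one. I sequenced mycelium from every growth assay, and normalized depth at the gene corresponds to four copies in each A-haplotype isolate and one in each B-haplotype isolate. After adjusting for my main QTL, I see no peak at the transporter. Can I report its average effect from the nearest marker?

Yes, you can. A marker can hide an array's effect when repeats are gained or lost in the progeny, so that ancestry stops predicting dosage. Your depth measurements show parental counts in all the material you assayed, which means that the marker and the copy number carry the same information.

Keep your model of growth on the nearest marker plus the main QTL, and report the marker coefficient with its confidence interval. If that interval excludes any difference you would consider important, describe the average effect as small. Otherwise, say that none was detected.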